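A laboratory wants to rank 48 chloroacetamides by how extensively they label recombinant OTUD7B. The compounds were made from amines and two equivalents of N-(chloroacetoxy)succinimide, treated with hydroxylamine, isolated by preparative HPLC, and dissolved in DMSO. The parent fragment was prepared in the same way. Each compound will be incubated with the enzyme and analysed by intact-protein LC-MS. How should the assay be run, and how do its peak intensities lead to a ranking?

Screen these stocks directly and rank them by the fraction of protein carrying one adduct. This follows from what enters each well.

Suppose a reaction uses E equivalents of ester and reaches fractional conversion f. Diluting it to a nominal fragment concentration C delivers at most C × (E − f) of leftover ester, which can acylate protein. Hydroxylamine destroys that ester, but then enters the assay itself and can abolish the signal of some proteins, including OTUD7B. Crude mixtures therefore call for a tolerance test on each target. Here, however, HPLC came after the quench and removed both reagents, so there is no carryover to test.

The spectrum then reflects the reaction of protein with compound. A cysteine displaces chloride, so each addition raises the protein mass by the compound's mass minus about 36.5 Da for HCl. If free and labelled protein ionise similarly, their intensities are proportional to their amounts. Calling those intensities U and A, the common response factor cancels, and percentage labelling is 100 × A/(U + A) when only one adduct forms.

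1. Prepare 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 with 50 mM NaCl.
2. Add each compound to 50 µM. Include the parent at 50 µM and a control with matched DMSO.
3. Incubate for 24 hours at 4 °C, then acquire and deconvolute the spectra.
4. Check each mass shift, and exclude compounds that add more than once.
5. Calculate the percentages, rank them, and call hits where labelling exceeds that of the parent.

The resulting order describes labelling under these conditions. Greater reactivity or lipophilicity can also raise A, so assess the leaders' selectivity separately, for example by competitive profiling in lysate.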